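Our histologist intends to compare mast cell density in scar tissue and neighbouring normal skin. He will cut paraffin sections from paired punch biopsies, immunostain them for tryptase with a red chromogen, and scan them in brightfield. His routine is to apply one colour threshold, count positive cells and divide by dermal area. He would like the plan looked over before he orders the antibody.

The plan is sound. The question to ask of any threshold is whether it favours one kind of cell. That is a real concern in label-free two-photon imaging of living dermis at 760 nm, where cells are found by their own glow. Presumed mast cells with long lifetimes are much the dimmer group there, despite being brighter in unsensitized culture, and they may be undercounted.

His cells will be found by a tryptase stain in transmitted light. Their autofluorescence plays no part in whether they are seen, so a brightness calibration in living skin would add nothing.

The usual care is enough. He should stain each pair in the same run, with positive and negative controls, and confirm by eye that the colour threshold follows the stained cells. He should then sample comparable dermal depths, count positive cell profiles by one consistent rule, and express the result per square millimetre. Scar and normal skin should be compared within each donor. He can order the antibody and count as planned.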